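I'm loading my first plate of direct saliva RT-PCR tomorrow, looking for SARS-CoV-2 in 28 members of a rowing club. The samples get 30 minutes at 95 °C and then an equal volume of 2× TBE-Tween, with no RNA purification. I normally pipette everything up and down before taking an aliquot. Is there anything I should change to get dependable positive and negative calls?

Drop that last mix. It lifts particulates that can raise Ct values and hide real positives. After mixing in the buffer, leave the tubes upright for five minutes or longer, then take only the top liquid. If you disturb the bottom, let it settle again.

Some samples will still lose their viral signal despite normal RNase P, so swab any rower who tests negative but seems infected. This doesn't help in every lab's hands, so compare mixed and settled portions of individual negative salivas spiked with inactivated virus before heating.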